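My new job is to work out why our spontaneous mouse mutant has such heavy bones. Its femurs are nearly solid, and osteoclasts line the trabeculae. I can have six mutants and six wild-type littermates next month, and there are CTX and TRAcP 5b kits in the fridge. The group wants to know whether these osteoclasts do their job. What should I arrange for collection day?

I should arrange a bone-slice resorption assay and take spleens along with the blood. Nearly solid femurs will yield little marrow, and the controls must come from the same tissue, so that means all twelve spleens.

The kits alone could have me blaming bone formation by mistake. Mice with body-wide Snx10 deficiency can show about 2.5 times the usual CTX even though their osteoclasts hardly touch mineral in a dish. Ours could be similar. Nor will I lean on CTX divided by TRAcP 5b. People who silence Snx10 in culture find that TRAP secretion drops with resorption, so that ratio might hide a fault.

I'll plate equal numbers of precursors on the slices, differentiate them, count osteoclasts and divide total pit volume by that count. Real bone will expose poor collagen digestion that a mineral coating could miss. If the wild types barely dig, I'll rerun it.

Normal mutant pits would send me to histology before I believed the CTX. If the cells form but leave hardly any pits, I'll tell the group they are defective, whatever the kits say.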